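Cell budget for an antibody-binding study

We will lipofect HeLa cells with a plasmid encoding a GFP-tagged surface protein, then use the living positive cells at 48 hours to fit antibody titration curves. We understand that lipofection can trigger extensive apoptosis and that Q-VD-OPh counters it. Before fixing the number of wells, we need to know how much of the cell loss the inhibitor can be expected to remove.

We will budget for substantial but incomplete rescue. Unprotected losses can exceed half the culture. Much of that is caspase-dependent apoptosis, and Q-VD-OPh prevents most of that portion, so some death should still be expected.

An approximately tripled expressing fraction is attainable by microscopy with 50,000 HeLa cells seeded per well in 24-well format, 1 µg pmaxGFP and 1 µL Lipofectamine 2000. Gentler conditions may offer less. As this figure describes a fraction under particular conditions, it will not serve as a multiplier for our harvest.

All assay wells will contain 100 µM inhibitor from 20 minutes before complex addition until collection, including after medium changes. Matched DMSO and untransfected wells will run in parallel. We will collect suspended cells along with adherent ones, since the monolayer alone would flatter survival, and compute usable cells as total number × viability × GFP-positive share of live cells. The viability gap between protected and untransfected wells will indicate the remaining toxicity.

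We will seed spare wells, treat them too, and pool enough for each curve according to the measured yield.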